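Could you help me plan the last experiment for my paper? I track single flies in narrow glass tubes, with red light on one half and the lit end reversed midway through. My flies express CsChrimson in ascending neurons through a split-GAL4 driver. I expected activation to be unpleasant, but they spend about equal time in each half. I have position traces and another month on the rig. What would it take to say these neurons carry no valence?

Spend that month running your line beside an empty split-GAL4 control. Equal time in each half indicates neutrality only if the flies would otherwise split their time equally. Empty split-GAL4 flies carrying the effector can be reliably drawn to red light, so your neurons could be producing just enough avoidance to cancel an attraction. Neither reversing the ends nor adding experimental flies would reveal that.

First, cross your CsChrimson stock to a line with both empty hemidrivers, preferably inserted where yours are. Don't borrow an ordinary empty GAL4, which can lack the attraction.

Second, raise fresh experimental and control flies together on the same retinal food, and mix them across tubes and sessions at one intensity. Add flies without retinal if you have room, but keep the empty driver. Decide now how small an effect you would consider negligible.

Third, record acclimation, illumination, rest and reversed illumination. Thirty seconds each is a starting point borrowed from quadrant arenas. Score each fly as (time in lit half − time in dark half) / total time, using a window fixed in advance, and average its two light periods.

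Fourth, subtract the control mean from the experimental mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n counts independently tested flies. A confidence interval wholly below zero supports relative avoidance, and one wholly above supports relative approach. Claiming no meaningful valence requires the whole interval to lie within your chosen margin.

Finally, plot both genotypes over time and check the control day by day. If they differ, try another driver for these cells, ideally in another apparatus, and examine brain and nerve cord for unwanted expression. If they don't, confirm stimulation with a proven driver.

The evidence for this attraction is slim and comes from arenas, so only your control can show whether it occurs in tubes.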